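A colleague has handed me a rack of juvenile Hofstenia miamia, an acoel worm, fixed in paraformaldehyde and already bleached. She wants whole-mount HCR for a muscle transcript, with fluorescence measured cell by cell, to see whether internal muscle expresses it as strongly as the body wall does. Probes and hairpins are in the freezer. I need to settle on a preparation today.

Her comparison only works if internal cells stain as efficiently as superficial ones. Otherwise I will report a staining gradient as biology. My habit is proteinase K, but in planarian HCR that mostly buys penetration, with little extra brightness. DEEP-Clear S1 gives a marked improvement in both, even in bleached animals, and digestion on top is redundant.

I will therefore start with S1 for 30 minutes at 37°C and wash it out before prehybridization. I cannot assume that experience with small Schmidtea carries over to an acoel, so some worms will be digested instead and some left untreated.

After hybridizing, I will do four half-hour probe washes on the bench at about 23°C. In planarians this yields roughly threefold the signal of washing at 37°C. It is also less stringent, so I need a no-probe tube and tissue known to lack the transcript. I will mount in 80% glycerol, avoiding Scale S4 because it kills HCR fluorescence.

Before interpreting anything, I will view single deep sections and plot cell intensity against depth for all three preparations at unchanged settings.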